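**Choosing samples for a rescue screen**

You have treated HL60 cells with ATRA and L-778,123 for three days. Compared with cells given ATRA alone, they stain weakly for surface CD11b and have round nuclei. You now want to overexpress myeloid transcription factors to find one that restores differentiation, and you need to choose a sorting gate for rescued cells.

Most people would start by gating on CD11b-bright cells. First establish that differentiation needs rescuing. Continuous L-778,123 suppresses both surface CD11b and lobulation while the granulocytic program runs, so your screen could be chasing a block that does not exist.

**Check:** Collect Day 3 RNA from untreated, inhibitor-only, ATRA plus vehicle and combined cultures. Measure ITGAM, ITGB2 and JAML by RT-qPCR against a reference verified as stable. Calculate 2^(−ΔΔCt), where ΔΔCt is the sample's target-minus-reference Ct less that of untreated cells.

**Confirm:** Expose duplicates of both ATRA cultures for 24 hours, using 5 µM ATRA, then wash out both agents. Test surface CD11b and respiratory burst on Day 3. Expect both to develop although inhibitor-exposed nuclei stay round.

**Decide:** If transcripts follow the ATRA control, well above the other two cultures, and washout confirms function, drop the screen as designed. Pursue a differentiation rescue only if transcript induction also fails in viable cells. Washout cannot settle this alone, because a reversible block would also lift.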